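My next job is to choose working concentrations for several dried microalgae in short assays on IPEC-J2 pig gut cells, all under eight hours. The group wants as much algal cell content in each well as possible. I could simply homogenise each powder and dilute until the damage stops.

That could cost me most of my dose range. In these cells, at these times, washing before homogenising buys roughly ten- to thousandfold higher tolerance for Chlorella and Spirulina, yet hardly any for Haematococcus. Even my ranking could shift. I'll split each lot, wash half twice in medium, restore the volume and titrate both extracts beside the washes and a medium control. Any gain must hold at equal pigment, with our wanted activity intact. Where it does, I'll wash, note both limits and work at half the washed limit.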